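A hasty reader of a plasma profile concludes that a missing drug metabolite never circulated, since nearly all the radioactive label was recovered. Yet a fragile metabolite can disappear during lengthy preparation, probably by becoming another expected metabolite that keeps the label.

Similarly, worms warmed in detergent and protease give a normal yield of RNA that may be badly fragmented, probably because nucleases work on during slow lysis. Both samples change after collection, in ways that the routine check cannot see.

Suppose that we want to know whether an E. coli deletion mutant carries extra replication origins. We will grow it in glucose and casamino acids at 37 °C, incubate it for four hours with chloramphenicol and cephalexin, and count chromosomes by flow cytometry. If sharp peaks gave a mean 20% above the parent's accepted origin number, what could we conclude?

These cells also remain active between sampling and measurement. Sharp peaks, like good recovery or yield, would conceal the change, because a late round of replication finishes as neatly as any other. Chloramphenicol stops translation almost at once, but can permit initiation for longer than rifampicin, probably because transcription continues. The excess can be about a quarter, enough to explain the whole apparent phenotype. Faster handling is no cure here, since forks need time to finish.

1. Treat exponential cultures of mutant and parent with rifampicin (300 µg/ml) and cephalexin (36 µg/ml) for about four hours.
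2. Require discrete peaks, since hyperactive initiation can defeat rifampicin too.
3. Reports of the bias are mixed, so check it by giving part of each culture chloramphenicol (200 µg/ml) with cephalexin.
4. Record chloramphenicol counts as upper bounds, and compare the strains by their rifampicin counts.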